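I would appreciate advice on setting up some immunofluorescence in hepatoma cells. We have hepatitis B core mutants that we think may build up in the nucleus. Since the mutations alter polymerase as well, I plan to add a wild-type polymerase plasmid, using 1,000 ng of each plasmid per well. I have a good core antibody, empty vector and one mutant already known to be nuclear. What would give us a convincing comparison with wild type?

The most useful change is to reduce the polymerase. Equal masses help deliver it to every cell, but surplus polymerase tends to keep core in the cytoplasm, so you could overlook a real nuclear phenotype. Recruitment into packaging complexes might explain this, although that is untested.

1. Use less than one part polymerase plasmid to five parts core plasmid by mass. At your total of 2,000 ng, the ceiling is about 333 ng. Begin with 250 ng polymerase and 1,750 ng core, for wild type and mutants alike.

2. Check that dose with your known nuclear mutant. Leave core at 1,750 ng and add 0, 60, 125 or 250 ng polymerase, making up the difference with empty vector. Choose the low end if nuclear accumulation weakens as polymerase rises. The suggested ratio comes from experience with a single construct in Huh7 cells, and a stronger promoter may need less DNA.

3. Find out how wild type behaves in your hands at a few doses and harvest times. It can be substantially nuclear at 24–48 hours or at low doses, then become cytoplasmic as it accumulates. Always compare at the same dose and time with the same antibody, and verify similar core expression on a Western blot.

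4. Run each mutant alone and with low-dose polymerase. If you have a core-deficient helper, include it as an alternative polymerase source. Expect the strongest nuclear signal without any helper, and trust changes that point the same way across conditions even when the percentages differ.

5. Code the samples and count around 500 core-positive cells in each, recording mainly nuclear, mainly cytoplasmic or mixed staining. Complete three independent experiments.

6. Support any shifts with fractionation and blotting, allowing for its possibly lower sensitivity. Describe a mutant as cytoplasmic only if it also looks that way with the polymerase plasmid left out.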